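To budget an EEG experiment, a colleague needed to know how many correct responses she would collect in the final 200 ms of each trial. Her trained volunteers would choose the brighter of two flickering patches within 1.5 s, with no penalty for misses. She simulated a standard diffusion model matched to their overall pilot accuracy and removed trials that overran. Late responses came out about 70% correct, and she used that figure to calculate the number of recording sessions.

Recalculate before booking. A familiar window can make volunteers demand steadily less evidence as it closes, even when misses cost nothing. Your simulation holds that demand constant. Plan instead for very few omissions and accuracy sinking gradually to roughly 50% at 1.5 s, with the final 200 ms averaging somewhat higher. Easier patches probably will not lift that endpoint. Simulate with collapsing bounds, because the number of late responses will change too. Support comes from motion tasks and varies between labs, so check both simulations against the pilot's omissions and late accuracy.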